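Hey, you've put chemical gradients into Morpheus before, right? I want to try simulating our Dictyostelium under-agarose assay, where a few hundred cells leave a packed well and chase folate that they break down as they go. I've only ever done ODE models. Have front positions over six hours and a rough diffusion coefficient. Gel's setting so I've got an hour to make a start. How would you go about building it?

I'd build a 2D Potts model coupled to one folate field, starting from a chemotaxis example bundled with Morpheus. The field is essentially an ODE at every pixel plus diffusion, and the cells make the gradient themselves. Aim for a moving front this hour.

1. Set up a strip about 5 mm by 250 µm, longer if your front needs it. Use 5 µm pixels for a crude, fast draft and one second per Monte Carlo step.
2. Add a Field with uniform folate at your experimental concentration, assuming it's mixed into the gel, and no-flux boundaries. Watch the diffusion units, since 400 µm²/s is 16 pixels²/s here.
3. Pack your cells at one end with InitRectangle and a VolumeConstraint of about 100 to 150 µm². That is only four to six pixels, so refine to 2 µm pixels before fitting. Add a ConnectivityConstraint so strongly driven cells can't fragment and slip through their neighbours.
4. Add a System with a DiffEqn for folate, using `-rho*Vmax*c/(Km+c)`. Make rho a cell Property equal to 1 with a global default of 0, so only cells degrade it. Morpheus handles diffusion separately.
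5. Add Chemotaxis responding to receptor occupancy, c/(c+Kd), so saturating folate gives little direction. A Kd of tens of nanomolar and a Km around a micromolar are reasonable starting guesses.
6. Log cell positions at your imaging interval and plot the cells over the field. Define the front as you do experimentally, ideally by a percentile rather than the furthest cell.

Run one simulated hour first. You should see a leading band with stragglers behind, and turning degradation off should abolish the band. If nobody leaves, raise Vmax until folate near the well approaches Kd. If concentrations go negative, shorten the System time step.

Fit only Vmax and chemotactic strength initially, as front positions won't constrain much more. If the front is all you care about, a 1D Keller-Segel model is quicker to fit. For background reading on self-generated gradients, see Tweedy and colleagues, PLOS Biology, 2016.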